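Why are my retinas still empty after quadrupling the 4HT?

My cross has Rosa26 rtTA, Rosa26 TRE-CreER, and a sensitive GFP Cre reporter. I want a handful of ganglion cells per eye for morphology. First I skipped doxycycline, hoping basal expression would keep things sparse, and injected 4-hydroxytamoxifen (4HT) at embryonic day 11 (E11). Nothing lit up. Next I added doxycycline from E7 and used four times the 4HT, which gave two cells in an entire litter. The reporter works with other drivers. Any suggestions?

Most people would push the 4HT higher still, or make a fresh batch. That is unlikely to help, because your cells probably contain almost no CreER for it to act on. Both attempts left the Tet promoter inactive through early development, and after roughly E5 it becomes very hard to induce. You need to switch it on about a week before you want recombination.

Here is how I would redo it.

First, record plug dates and put the females on doxycycline between E2 and E4. I would pick E3. By the time a mouse looks pregnant, the opportunity has passed. A sensible first try is 1 mg/mL in the bottle, withdrawn the day after 4HT, although nobody should call that optimized.

Second, leave that schedule alone and test several 4HT doses, each as one intraperitoneal injection at E11. Include your original lower dose, since it may be plenty now.

Third, run two controls. Doxycycline without 4HT shows whether labeling really depends on the injection. Doxycycline from conception with 4HT shows whether the system can work, though such prolonged exposure causes some recombination by itself. If the first control has cells, use less doxycycline or begin at E4.

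Fourth, tally empty retinas, those with 1–50 cells, and those with more. Go with whichever condition gives the most you can trace. If half are usable and you need twenty, collect at least forty from several litters. Around one in three may be empty on a good regimen, but if all are, recheck your start dates before touching the dose.

Finally, look at where the cells lie. A cluster could descend from an early cell that stayed inducible and contain several separate recombination events.

Epigenetic silencing is the likely mechanism, but it hasn't been shown directly here. Outside this driver and the retina, test early against late starts yourself.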